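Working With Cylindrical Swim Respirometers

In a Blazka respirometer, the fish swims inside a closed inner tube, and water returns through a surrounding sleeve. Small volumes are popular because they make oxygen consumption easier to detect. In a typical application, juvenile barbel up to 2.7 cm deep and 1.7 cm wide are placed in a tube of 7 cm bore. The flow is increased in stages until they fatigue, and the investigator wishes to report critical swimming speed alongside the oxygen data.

Select the bore before trusting the speed. In a round tube of diameter D, fractional blockage is b = depth × width / D², here about 9%. Meeting the traditional 10% rule and clearing the tail can still leave speeds nearly a quarter low, and most of this bias survives the solid-blocking correction.

Use D = √(depth × width / b). Accurate speeds call for b near 0.02, or 16 cm after rounding up, while 10 cm stays under a precautionary 5%. These targets rest on one species, so confirm a narrower tube against a wide one using matched fish.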